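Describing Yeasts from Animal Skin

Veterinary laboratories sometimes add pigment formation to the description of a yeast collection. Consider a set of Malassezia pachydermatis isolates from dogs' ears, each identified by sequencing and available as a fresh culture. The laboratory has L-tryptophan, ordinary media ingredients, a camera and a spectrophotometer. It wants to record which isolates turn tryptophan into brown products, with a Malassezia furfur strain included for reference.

The customary test is a single plate of Tween 80 agar with tryptophan, but a pale result on it is ambiguous. Even capable M. furfur strains can barely colour it at 0.5 mg/ml or less. Withholding other nitrogen is insufficient, since strain, carbon source and inorganic sulfur also govern browning.

Begin instead with a medium containing, per litre, 15 g glucose, 1 g KH2PO4, 0.5 g KCl, 0.5 g MgSO4, 4 ml Tween 60, 1 ml Tween 20, 4 g ox bile and 20 g agar. Supply tryptophan at 0, 0.1, 0.25 and 0.5 mg/ml and incubate at 30 °C. On days 4 and 8, compare colonies and their surroundings with tryptophan-free and uninoculated plates. Transfer the test for pale isolates to mDixon made without peptone, allowing about ten days.

This advice rests on limited evidence from M. furfur and may not hold for canine yeasts. Check that the isolates grow adequately and that the reference browns on both bases. Report the medium with every result, and use LC-MS before describing an isolate as low in indoles.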